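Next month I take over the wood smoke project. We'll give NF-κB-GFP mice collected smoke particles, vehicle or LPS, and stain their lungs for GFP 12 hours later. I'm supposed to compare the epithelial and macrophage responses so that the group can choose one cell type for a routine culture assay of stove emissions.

If I choose the wrong cell now, every later stove comparison inherits the mistake. GFP scores alone can't settle it. Responding lung cells can go unstained after carbon nanoparticles, even though LPS lights up both compartments, and I should allow for that possibility with smoke.

So I'll compare the cells' own inflammatory transcripts. A time course of lavage neutrophils and lung chemokines will set the harvest, with extra early macrophage collections. I'll prepare type II cells from dispase digests, removing leukocytes and fibroblasts and checking pro-surfactant protein C. Macrophages get two hours on plastic and two rinses, so that I don't credit them with signal from other lavage cells.

The qPCR panel is Cxcl1, Cxcl5, Tnf and Il1b. With ΔCt defined as target minus mean Actb and Hprt Ct, induction is 2 raised to the power of (vehicle ΔCt − smoke ΔCt). Each cell type has its own vehicle baseline, and needs a working positive control before I call it silent.

I'll take forward the population with the clearest induction and use any staining above vehicle as supporting images.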